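In primary fetal human alveolar epithelial cultures on inserts, cells carrying the type II marker HTII-280 accumulate after the monolayer closes. They become more numerous in submerged cultures than at the air–liquid interface. Under submersion, they reach about a tenth of cells at days 7–14, peak around day 14 and then decline. Confluence, around day 3, is therefore a misleading signal to air-lift: the sheet looks finished while its type II population is still forming, so lifting then probably leaves fewer.

Submersion may favor division of type II cells, possibly with the underlying type I-like sheet as a niche. An untested alternative is that supplements in the apical medium make existing immature cells switch on HTII-280. Delaying the airlift makes sense either way.

Seed 50,000–60,000 cells/cm² on inserts coated with growth factor-reduced Matrigel. Keep both chambers filled for 7–14 days, accepting the delay, but wait no longer. Throughout, use alveolar epithelial cell medium supplemented with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. Without the supplements, submerged cells become spindle-shaped within about five days.

Then air-lift by removing the apical medium, and culture for another 7–14 days. After a day-14 lift, the HTII-280+ population persists, junctions look better developed and cellular phosphatidylcholine, the main surfactant lipid, rises. Extra time in culture may contribute to these gains.

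The submersion advantage is established for one commercial source of cells, at about 20 weeks of gestation, in this medium. It may not carry over to other media or to adult, stem cell-derived or rodent cells. Rodent cells also need a different marker.

If you use other human alveolar cells or another medium, check whether timing matters, using at least three inserts per group from one lot. Lift one group at confluence and another on day 14. On day 21, count HTII-280+ cells per area and per total nuclei. If late lifting gives clearly more, adopt it. If early lifting gives as many or more, with enough type II cells and an adequate barrier, lift at confluence. If both give almost none, the comparison is uninformative, so examine cells, medium and staining.

Lifting at confluence remains right for bronchial cultures that need cilia, barrier assays with lines such as NCI-H441, and cultures that already have enough type II cells. To build that population from fetal alveolar cells, keep them submerged for 7–14 days before lifting.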